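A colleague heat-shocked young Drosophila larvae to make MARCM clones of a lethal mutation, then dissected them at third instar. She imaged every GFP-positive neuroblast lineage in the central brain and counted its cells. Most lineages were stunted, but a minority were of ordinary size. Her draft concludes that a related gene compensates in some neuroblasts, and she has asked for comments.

GFP is her only evidence that these central brain lineages are mutant. Neuroblasts there can heritably switch off an intact tub-GAL80 without recombining, so their lineages turn green while staying heterozygous. This can account for something like a fifth of clones, depending heavily on the insertion. Before proposing compensation, she should stain for the gene product, call genotypes blind to size, analyze verified mutants, and report how many clones failed. She should also count clones per lobe in unshocked siblings to measure background. Ordinary size alone never justifies discarding a clone.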